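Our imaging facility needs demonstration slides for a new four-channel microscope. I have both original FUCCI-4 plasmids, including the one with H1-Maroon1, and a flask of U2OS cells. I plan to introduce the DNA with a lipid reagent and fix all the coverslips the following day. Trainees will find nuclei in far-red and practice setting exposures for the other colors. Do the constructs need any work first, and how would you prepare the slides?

Use both constructs as supplied. Removing H1-Maroon1 is worthwhile when making a stable lentiviral U2OS line for cell-cycle timing, because there is some evidence that sustained expression impairs proliferation. Your cells will be fixed a day after transfection, and nothing in the exercise depends on their growth. The histone signal is simply a convenient way to find them.

Seed the cells on coverslips so that they remain subconfluent, and cotransfect the plasmids according to the reagent's instructions. Include an untransfected coverslip to show autofluorescence. The next day, fix with 4% formaldehyde for about ten minutes, wash in PBS and mount in a medium compatible with fluorescent proteins. Store the slides cold and dark.

Have trainees focus in far-red, then adjust each remaining exposure so that bright nuclei stay below saturation. They should visit several fields, because Cdt1, Geminin and SLBP levels depend on cell-cycle stage and a single nucleus may not show every color.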